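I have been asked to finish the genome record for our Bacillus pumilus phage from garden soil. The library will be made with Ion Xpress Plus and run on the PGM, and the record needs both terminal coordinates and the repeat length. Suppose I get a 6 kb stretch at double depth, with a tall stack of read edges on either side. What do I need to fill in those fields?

Those stacks only give me candidates. With this preparation and this kind of phage, even a dominant peak matching the coverage step can lie about 75 bp inside the end, shortening my repeat. I need run-off Sanger reads from virion DNA, using outward-facing primers inside the repeat, 150–250 bp from each candidate. Where the signal roughly halves and Taq adds an untemplated A, I'll call the base before that A. I'll order primers for both ends today and fill in the fields from the traces.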